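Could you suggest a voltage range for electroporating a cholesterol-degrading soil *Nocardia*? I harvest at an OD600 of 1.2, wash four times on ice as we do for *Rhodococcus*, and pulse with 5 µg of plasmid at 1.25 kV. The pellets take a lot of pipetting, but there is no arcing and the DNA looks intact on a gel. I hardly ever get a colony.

Move your washes to room temperature before changing the voltage. Your stubborn pellets suggest clumping, which cold can promote even when a relative tolerates it, and a stronger pulse is unlikely to help cells that plasmid cannot reach.

Leave the culture off ice, wash three times in water and once in 10% glycerol, and chill just the finished cells for immediate use. Look for a smoother suspension under the microscope. The evidence is narrow, so run a cold-washed portion alongside at equal density and keep whichever treatment repeatedly disperses and transforms better.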